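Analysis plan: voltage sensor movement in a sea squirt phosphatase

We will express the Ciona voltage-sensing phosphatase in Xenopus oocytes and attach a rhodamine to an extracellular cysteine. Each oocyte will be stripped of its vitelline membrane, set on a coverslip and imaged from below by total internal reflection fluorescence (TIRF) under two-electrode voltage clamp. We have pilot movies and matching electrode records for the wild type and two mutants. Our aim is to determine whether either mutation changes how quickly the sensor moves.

Rates will be fitted only for oocytes resting on a hydrated polymer cushion. On bare glass the imaged membrane seals down and charges through a thin, resistive film, so a fit could measure charging even while the electrodes report a fast step.

The delay is roughly τ ≈ ρCa²/(6h). With saline resistivity ρ = 0.8 Ω·m, specific capacitance C = 0.01 F/m² and contact radius a = 200 µm, a gap h of 5 nm gives about 10 ms, and 50 nm gives about 1 ms. Folding lengthens both. Albumin reduces adhesion but adds only a few nanometres. We will use high-molecular-weight polyethylenimine (PEI), which, despite its positive charge, keeps a conducting gap within the roughly 100 nm TIRF field.

1. Trained staff, wearing protective equipment at a fume hood, will clean coverslips in piranha solution, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. It must stay unsealed and away from organics.
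2. Coverslips will be rinsed copiously and stored underwater, then dried with nitrogen and fitted with a cured silicone chamber just before use.
3. Saline will contain 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, at pH 7.4.
4. Chambers will receive PEI (molecular weight about 750,000) in saline for 30 minutes, at 200 mM, interpreted as monomer units, or about 8.6 mg/mL. They will be rinsed extensively with saline and left full.
5. Oocytes will be shrunk in hypertonic solution, peeled and lowered onto the coating.

Before fitting, we will measure underside charging with di-8-ANEPPS on coated and bare glass. Unless charging on PEI is several times faster than the fastest sensor transition, we will adjust the coating or reduce the contact area. Single molecules must remain visible, and their average must match the macroscopic response. Because cushion thickness and submillisecond clamping are unestablished, fast components will be confirmed by cut-open voltage-clamp fluorimetry.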